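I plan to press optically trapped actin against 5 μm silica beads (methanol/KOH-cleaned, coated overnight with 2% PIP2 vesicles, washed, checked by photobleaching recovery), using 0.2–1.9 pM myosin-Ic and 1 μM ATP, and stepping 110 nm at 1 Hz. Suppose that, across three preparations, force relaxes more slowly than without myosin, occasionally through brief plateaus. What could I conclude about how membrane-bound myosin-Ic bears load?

You could conclude that membrane-bound myosin-Ic bears load transiently, acting as a slipping, frictional link between actin and the bilayer. At 1 μM ATP, the heads should stay on actin long enough for your step to drag their PIP2-bound tails through the fluid lipid. That drag slows the relaxation, but it cannot hold a static force.

Could myosin stuck on bare silica be responsible? Photobleaching recovery shows that the coating is broadly fluid, although it would miss a few tiny defects. But a fixed myosin should hold the force nearly level until it releases actin, probably for much of your one-second cycle at this ATP concentration, and then let it drop abruptly. For defects to explain your result, those holds and drops would have to dominate the individual traces. You would instead have slowed decay in three preparations, with only occasional brief pauses. An odd stuck molecule might contribute a plateau, so I wouldn't assign those a mechanism, but the conclusion rests on the slower relaxation, and that stands.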